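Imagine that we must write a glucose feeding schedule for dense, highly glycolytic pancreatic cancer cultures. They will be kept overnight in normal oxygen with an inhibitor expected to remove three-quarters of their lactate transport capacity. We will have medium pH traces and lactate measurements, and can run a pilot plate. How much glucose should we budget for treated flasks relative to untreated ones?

Budgeting a quarter assumes that glycolysis scales with transport capacity. To see why it needn't, let G be lactate production, P permeability, and H and L the internal proton and lactate concentrations. Neglecting influx, efflux is P × H × L, so

dL/dt = G − P × H × L.

At steady state, L = G/(P × H). Quartering P can therefore quadruple L while leaving G untouched, provided pH holds and glycolysis tolerates lactate. Pancreatic lines tolerate 20 mM added lactate. This mechanism remains a possible explanation, but their overnight output does stay almost unchanged under partial inhibition. Results differ among labs, so use the pilot to measure the terms.

1. Find G from 16 hours of medium pH readings, with and without drug, buffered only with 2 mM each of HEPES and MES. Acid produced is Σ(buffering capacity × pH fall). Verify it against endpoint lactate and compare complete curves, as acid slows both groups.

2. Find P by imposing L. After five minutes in 30 mM lactate, cells carrying a pH dye have L ≈ 30 mM × 10^(intracellular pH − loading pH). Switch to zero lactate in 25 milliseconds, retaining the drug; slow switching understates P. Each departing lactate takes a proton, so P = intrinsic buffering capacity × initial rate of pH rise/(H × L). Repeat after overnight treatment, because another isoform might restore P.

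3. Find H at the working dose. Expect about a fifth less flux at intracellular pH 7.1 than at 7.2. Test its influence by raising intracellular pH in low-chloride medium at unchanged external pH, since acidifying the medium would also lower P.

4. If G stays reduced, check cell number, H and tolerance to pH-matched L-lactate. G falling proportionally with P at constant H supports an export limit.

Budget the full untreated glucose ration, and reduce it only if the pilot shows a sustained fall in output.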